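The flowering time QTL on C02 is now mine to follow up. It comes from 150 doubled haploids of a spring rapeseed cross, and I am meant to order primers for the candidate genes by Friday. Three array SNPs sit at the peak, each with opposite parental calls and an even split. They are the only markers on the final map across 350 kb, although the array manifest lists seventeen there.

Fourteen of seventeen probes vanished from one interval. Were they monomorphic, or did they fail? Shared no-calls in one parent and a matching half of the lines would suggest that C02 is missing here. The three survivors could be picking up the A homoeologue and merely looking allelic.

I will read the unfiltered calls in positional order first. Friday's primers will bind both subgenomes around diagnostic bases, so I can Sanger sequence each parent. Overlapping peaks would support both copies, and A-only peaks would suggest loss. Gene-specific primers can wait for that answer.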